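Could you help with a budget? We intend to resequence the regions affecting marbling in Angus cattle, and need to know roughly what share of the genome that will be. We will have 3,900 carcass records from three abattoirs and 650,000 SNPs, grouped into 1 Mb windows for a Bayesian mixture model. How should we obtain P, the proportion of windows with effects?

Your budget will rest on a model deciding how much of itself is needed, while it has many more adjustable terms than observations. Such a model can keep far too much, probably because any large block of terms can imitate some of the random scatter.

Here each block is a window of roughly 250 SNPs. If you give P a uniform prior and use one common effect variance, nearly every window may be retained, even with chains that agree. You could end up pricing the entire genome, or dropping an affordable project. Giving each window its own variance is no escape, because a window can then be silenced by either exclusion or a tiny variance, and P hardly leaves its starting point.

Estimate P on a thinned panel and then hold it fixed. Keep about 50,000 evenly spaced SNPs, use a common variance, and set each SNP's inclusion probability within an included window to min(1, 10/m), where m is the window's SNP count. Start chains at 0.04 and 0.4. Recovery is untested for real traits, so try simulated ones with known P on your genotypes too. Then fit all SNPs at the pilot's posterior mean, using min(1, 2/m) and a recalculated variance prior, and repeat at the pilot's credible limits for your low and high budgets.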